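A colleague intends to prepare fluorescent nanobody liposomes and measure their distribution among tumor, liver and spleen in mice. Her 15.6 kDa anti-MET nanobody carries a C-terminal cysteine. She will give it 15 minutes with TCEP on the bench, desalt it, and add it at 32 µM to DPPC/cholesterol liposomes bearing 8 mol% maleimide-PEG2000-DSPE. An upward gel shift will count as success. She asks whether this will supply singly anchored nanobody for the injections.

An upward shift is too loose a criterion. The intended product should run near 18.5 kDa, but this recipe can also yield a band around 25 kDa, separate from the dimer around 30 kDa. Most likely the internal disulfide is being reduced and collecting more PEG-lipid, though PEG's irregular migration prevents a count. That picture comes from just one nanobody, without band quantification, and the consequences for binding remain open.

The main revision is to shorten reduction to 5 minutes at room temperature, using a 200-fold molar excess of TCEP, and then desalt. Keeping her 15 minutes but working on ice also diminishes the band. She should additionally replace half the reactive lipid, giving 4 mol% each of maleimide-PEG-DSPE and methoxy-PEG-DSPE, which gives a pattern more suggestive of single attachment.

Before dosing, she should couple gently and harshly reduced portions to one liposome batch and run them next to unconjugated nanobody. If the heavy fraction increases with harsher reduction, the mice should receive material made under the gentlest condition that still couples well.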